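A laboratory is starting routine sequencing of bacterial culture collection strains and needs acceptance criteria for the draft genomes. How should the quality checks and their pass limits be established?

Start with published limits as provisional criteria, then validate them on your own workflow according to what the genomes will be used for. Sequence 20 to 30 well-characterised strains spanning the collection's genome sizes and GC contents, including some with finished references, and replicate several across runs. Subsample the reads and mix in foreign reads to find where accuracy fails, then set limits comfortably on the safe side.

For Illumina drafts, reasonable starting values are at least 80% of bases at Q30, 40 to 50x depth, CheckM2 completeness of at least 95%, and contamination below 5%, with review above 2%. Look for no more than about 200 contigs, an N50 above 50 kb and a length within about 10% of that expected. Treat those last three as warnings, since repeat-rich taxa can legitimately miss them.

Check identity separately, requiring about 95 to 96% average nucleotide identity to the type strain where available, and agreement with any existing 16S record. Screen reads with Kraken2 and look for mixed alleles, which reveal same-species mixtures. Confirm that rRNA genes and tRNAs for at least 18 amino acids are annotated, as this also catches silent software failures. Centre any tRNA count limit on trusted drafts of that species from your own pipeline, since short reads, especially unpaired ones, can lose whole tandem arrays and the tRNAs in rRNA operons at any depth. Review a shortfall against a finished reference before resequencing, as losses at those repeats are expected.

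Write pass, review and fail actions into the procedure, fix software and database versions, and include a blank and control strain in each batch. Revisit the limits by genus after about 100 genomes.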